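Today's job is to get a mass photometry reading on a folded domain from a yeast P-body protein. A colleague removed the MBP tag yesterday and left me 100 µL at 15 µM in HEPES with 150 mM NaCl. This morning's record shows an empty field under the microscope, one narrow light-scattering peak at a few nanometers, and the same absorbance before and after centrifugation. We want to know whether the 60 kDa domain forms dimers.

A cleaved P-body protein makes me think of condensates that survive salt and dilution, then vanish into the pellet. For those I would screen arginine within an hour, before aging made them harder to dissolve. But this domain has spent a night untagged with no droplets, no large particles and no loss on spinning. There is nothing to dissolve, and arginine might weaken the dimer I am looking for. I will spin as usual, dilute into the existing buffer just before acquisition, and look for peaks near 60 and 120 kDa.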